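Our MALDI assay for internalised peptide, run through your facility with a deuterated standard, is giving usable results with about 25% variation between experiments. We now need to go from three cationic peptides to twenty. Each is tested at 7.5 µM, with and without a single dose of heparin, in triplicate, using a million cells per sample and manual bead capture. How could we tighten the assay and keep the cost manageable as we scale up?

I'd move to 96-well magnetic bead capture with fewer cells, and put a reference peptide in every run. A 25% variation is reasonable for this assay, but 120 samples per experiment will strain manual handling.

1. Pilot 250,000 cells with your weakest peptide, keeping 7.5 µM and scaling volume and beads proportionally. This cuts peptide use fourfold. Fall back to 500,000 if the signal is marginal.
2. Add the standard with the lysis solution and heat promptly, so it tracks losses and proteolysis is limited. Aim within threefold of the analyte amount.
3. Fix passage range, confluence, wash timing and trypsin stripping. Use one heparin lot and low-binding plastic, and normalise to cell number or protein.
4. Before committing to one heparin dose, try 3, 10, 30, 100 and 300 µg/mL on two or three contrasting peptides. Low doses may inhibit uptake, but can also raise it, probably by forming aggregates that cells endocytose. Screen well within the inhibitory range, likely around 100 µg/mL (about 8 µM for 12 kDa chains).
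5. Keep each heparin pair on one plate, and run duplicates on three days, since independent days matter more than extra wells.
6. Include a pooled, spiked lysate each time. If it varies, work on capture and spotting. Otherwise, look to the cells.
7. Ask us about whole-plate pricing and automated acquisition of duplicate spots.

Deuterated standards will probably dominate the cost, so order the smallest scale. Absolute comparisons need one per peptide because recovery and ionisation differ. If that is too expensive, screen heparin effects with a shared standard, checking linearity, and buy matched standards for the best five.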